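When you silence Drosophila neurons with tetanus toxin (TNT), you need controls to measure normal behavior and how much of it depends on synaptic output. The usual control expresses an inactive toxin, IMPTV, which cannot cleave synaptobrevin, but it can understate normal behavior. Larvae expressing IMPTV in one sensory neuron pair under R58F10-GAL4 are less attracted to dilute synthetic pheromones (50 fmol/cm²) than non-expressing controls, though more attracted than larvae expressing TNT. Expect only a partial loss, but one that makes both normal attraction and the total TNT deficit look smaller if IMPTV is your sole control.

One possibility is that the inactive protein harms the neurons. Another is that the GAL4 driver, the UAS-IMPTV insertion or the genetic background lowers attraction regardless of toxin expression.

Whichever is responsible, measure normal behavior in animals expressing neither toxin. Use animals carrying UAS-TNT and the driver's empty landing site, such as attP2. Run them alongside driver-plus-IMPTV and driver-plus-TNT animals, in matched backgrounds and at your working dose. Keep the IMPTV group, since comparing TNT with the baseline alone could credit silencing with a loss that also occurs without cleavage.

Call the baseline, IMPTV and TNT means B, I and T, and estimate each difference with a confidence interval. Report B as normal behavior and B − T as the total deficit. B − I is the shortfall that occurs without cleavage. I − T estimates the further loss from synaptic block, provided that backgrounds and expression levels are comparable. If you lack B, label I as the response of IMPTV-expressing animals and say that normal behavior may be stronger.

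To trace a shortfall, test the driver alone and UAS-IMPTV alone beside the other groups. If either is also low, try backcrossing or replacing that line first. A deficit confined to animals carrying both points to IMPTV expression.

The intermediate response holds for this driver and one IMPTV line in early third instar larvae. With the much more concentrated cue of natural larval residue, larvae expressing IMPTV under R58F10-GAL4 or ppk23-GAL4 remain attracted, while TNT blocks attraction. IMPTV still serves to show that any loss beyond its own requires active toxin. It can also stand in for normal behavior wherever it matches the baseline within a narrow interval.

For other drivers, stages and behaviors, the extra genotype is a cheap precaution. By default, run both controls, take normal behavior from the non-expressing animals, and treat the gap between IMPTV and TNT as a conservative estimate of the effect of silencing.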